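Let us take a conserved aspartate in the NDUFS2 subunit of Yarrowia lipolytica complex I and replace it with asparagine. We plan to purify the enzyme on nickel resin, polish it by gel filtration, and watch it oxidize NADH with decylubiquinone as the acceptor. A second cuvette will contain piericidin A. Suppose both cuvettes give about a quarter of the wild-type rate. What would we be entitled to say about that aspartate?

Change the donor to deamino-NADH before you say anything. Yarrowia has an alternative NADH dehydrogenase, NDH2, which can follow complex I through both columns. It oxidizes NADH and is largely insensitive to piericidin, so a dead mutant can look active and resistant. Complex I accepts deamino-NADH, but NDH2 uses it poorly, and the false rate largely disappears. Run mutant and wild type with 200 µM deamino-NADH, with and without 1 µM piericidin A. Credit our asparagine mutant with activity only if it exceeds the small background left in inhibited wild type.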